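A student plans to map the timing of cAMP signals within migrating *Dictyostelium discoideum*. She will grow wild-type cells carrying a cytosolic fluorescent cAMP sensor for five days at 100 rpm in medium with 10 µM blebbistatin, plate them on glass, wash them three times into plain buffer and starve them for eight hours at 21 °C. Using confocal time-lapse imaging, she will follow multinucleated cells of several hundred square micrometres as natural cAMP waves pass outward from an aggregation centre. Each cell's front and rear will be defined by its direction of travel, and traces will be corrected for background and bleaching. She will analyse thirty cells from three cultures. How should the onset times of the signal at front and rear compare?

Starving Dictyostelium cells relay cAMP: extracellular cAMP binds surface receptors, which activate adenylyl cyclase and raise cAMP inside the cell. Waves travel outward from the aggregation centre while cells crawl inward, so each wave reaches a cell's front first.

Might the treatment have left these cells unable to signal or polarize normally? Blebbistatin enlarges them by inhibiting myosin II and hence cytokinesis, but this inhibition is reversible, and three washes followed by eight drug-free hours allow ample recovery. The cells she measures will also be migrating and responding to natural waves, which requires working polarity and signalling. Their size mainly lengthens the distance the wave must cross, making a delay easier to resolve.

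At a rough wave speed of 5 µm per second, crossing a cell 30 µm long takes about six seconds. Diffusion of cAMP within the cytosol may shorten the measured gap, so frames should be closely spaced. The signal should begin at the front and follow at the rear, roughly a few seconds later.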